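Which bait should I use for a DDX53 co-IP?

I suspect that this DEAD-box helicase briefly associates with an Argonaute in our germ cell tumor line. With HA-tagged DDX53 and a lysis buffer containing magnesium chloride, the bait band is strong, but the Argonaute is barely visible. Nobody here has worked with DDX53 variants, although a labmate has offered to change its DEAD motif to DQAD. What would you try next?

People usually borrow that E→Q substitution from Vasa, but in another helicase it can weaken partner binding despite still clamping RNA. Keep wild type. Replace magnesium with 1 mM EDTA throughout lysis and washing, and add no ATP, so that blocked hydrolysis may preserve existing complexes. Support for this is limited, and it won't suit metal-dependent complexes. Also test magnesium alone and with ATP or AMP-PNP, because nucleotide secures some partners and dislodges others. Choose whichever gives the best Argonaute-to-bait ratio above background, and adopt DQAD only if it beats wild type.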